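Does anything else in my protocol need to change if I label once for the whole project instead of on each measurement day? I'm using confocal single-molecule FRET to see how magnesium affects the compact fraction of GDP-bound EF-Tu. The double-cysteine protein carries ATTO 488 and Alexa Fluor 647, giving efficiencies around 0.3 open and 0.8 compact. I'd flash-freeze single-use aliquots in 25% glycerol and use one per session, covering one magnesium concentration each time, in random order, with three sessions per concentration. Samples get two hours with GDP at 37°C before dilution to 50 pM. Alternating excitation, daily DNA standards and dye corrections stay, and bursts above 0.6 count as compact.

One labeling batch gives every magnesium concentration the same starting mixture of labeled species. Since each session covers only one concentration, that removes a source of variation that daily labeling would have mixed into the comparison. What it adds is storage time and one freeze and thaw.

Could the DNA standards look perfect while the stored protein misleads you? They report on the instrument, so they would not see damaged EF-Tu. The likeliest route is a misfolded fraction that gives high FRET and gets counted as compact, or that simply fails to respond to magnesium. Such molecules could carry both dyes and survive every correction you apply. Would their share at least be constant? The plan assumes so, but each aliquot is seen at only one magnesium concentration, so the assumption is never tested directly.

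Reasoning takes me only as far as that doubt. The rest is empirical and rests on little evidence: labeled EF-Tu can come out of the freezer with a spurious population at 0.9 to 1, even after flash-freezing in 25% glycerol, and it does so erratically. Neither the cause nor the frequency is established. Those bursts would all pass your 0.6 threshold, and they overlap the real compact peak too much to be trimmed away.

If you label once, then, add a check of every aliquot. First measure the never-frozen batch in triplicate with GDP at one reference magnesium concentration. Begin each session by measuring some of the thawed protein under those conditions, again after two hours at 37°C and at 50 pM. Proceed to that day's magnesium concentration only if the fraction above 0.9 agrees with the fresh replicates within their scatter, and otherwise label new protein.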